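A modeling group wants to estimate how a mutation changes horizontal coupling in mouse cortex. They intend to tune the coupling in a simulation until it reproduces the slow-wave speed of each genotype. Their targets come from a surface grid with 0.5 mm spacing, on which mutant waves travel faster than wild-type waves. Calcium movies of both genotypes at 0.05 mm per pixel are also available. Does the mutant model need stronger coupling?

The fitted coupling inherits any error in speed, so begin with how speed is measured.

A front reaches each position at time T(x,y). Its gradient g points along the direction of travel, and local speed is v = 1/‖g‖ = 1/√((∂T/∂x)² + (∂T/∂y)²).

The delay between two electrodes is the integral of g between them. A grid therefore measures approximately an average gradient. By the triangle inequality, ‖mean(g)‖ ≤ mean(‖g‖), so mixed directions shrink the denominator and inflate speed.

Suppose equal portions of a front travel at speed v at angles +θ and −θ. Their sideways components cancel, leaving an apparent speed of v/cos θ. At 60°, speed doubles, so a slower, jagged wave can overtake a faster, straight one on the same grid.

Now define planarity as P = ‖Σu‖/Σ‖u‖, with u the optical-flow vectors of the phase at transitions. After averaging, these vectors align and P approaches 1. High coarse-grid planarity thus cannot exclude the bias.

Because the grid has lost θ, the test must start from finer data:

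1. Take quasi-stationary movie segments for both genotypes, at doses matching the grid recordings where possible.
2. Filter at 0.1–5 Hz and find upward Hilbert-phase crossings of −π/2. For electrodes, threshold log multi-unit activity from its amplitude distribution. Cluster transitions in space and time into waves.
3. Compute v and P.
4. Downsample the signals progressively to 0.5 mm, repeating detection each time.
5. Plot speed, planarity, wave count, and interwave interval against spacing, comparing techniques at equal spacing.
6. Repeat with a local-minimum detector, whose effect may differ by genotype.

Treat mutant waves as faster only if their lead persists toward fine spacing. Crossing curves mean the ranking is scale-dependent and cannot alone justify stronger coupling. The two-angle geometry is idealized and supplies no correction factor, and calcium remains a slow, indirect signal.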